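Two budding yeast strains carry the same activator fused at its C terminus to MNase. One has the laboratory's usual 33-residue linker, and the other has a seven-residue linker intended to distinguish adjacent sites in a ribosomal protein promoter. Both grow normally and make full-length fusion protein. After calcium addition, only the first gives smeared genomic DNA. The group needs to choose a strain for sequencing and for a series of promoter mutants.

**1. Does the missing smear mean that the second fusion cannot bind DNA?**

No. MNase is anchored at the terminus, which another domain may hold away from the helix. A bound protein with a short tether could simply fail to reach. That explanation is plausible but unproven, and the linkers also differ in composition. Growth and protein size reveal nothing about reach.

**2. Which strain should be the parent of the mutants?**

Use the one with 33 residues, retaining its triple FLAG and cloning residues. It has demonstrated calcium-dependent cutting. Even shortened fusions that remain active may cut no more tightly, particularly when a flexible tail supplies most of the tether.

**3. How can the group then distinguish the adjacent sites?**

They can tag the N terminus with the long linker, since changing ends can alter which flanks are cut. After normalising and subtracting free MNase signal, they should average around strong, isolated motifs in one orientation. That single-site profile, combined with mutation of each motif in turn, shows which peaks belong to which site.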